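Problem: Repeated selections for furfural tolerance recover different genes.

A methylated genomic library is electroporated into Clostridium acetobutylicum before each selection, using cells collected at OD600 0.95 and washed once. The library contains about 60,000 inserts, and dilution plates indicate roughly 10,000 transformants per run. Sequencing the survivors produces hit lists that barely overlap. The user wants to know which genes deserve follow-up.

Ten thousand transformants cannot cover 60,000 inserts, so each selection starts with a different subset. The late harvest is a likely bottleneck, and reranking hits cannot restore missing inserts. Remake the cells at OD600 0.2–0.25, using fivefold more culture and two cold anaerobic washes, then concentrate them 200-fold. Yield may rise by orders of magnitude, although not all laboratories see this. Check with dilution plates and sequence the pool before selection, since growth during recovery inflates counts. Once coverage is adequate, repeat the selections and pursue the genes that recur.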